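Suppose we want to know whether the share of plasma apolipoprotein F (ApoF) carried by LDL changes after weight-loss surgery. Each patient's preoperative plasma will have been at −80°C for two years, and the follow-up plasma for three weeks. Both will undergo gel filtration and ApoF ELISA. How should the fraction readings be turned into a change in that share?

Let B be the LDL-bound ApoF originally in the volume loaded. Storage removes an amount d from the LDL peak, leaving L = B − d. Bench experience makes d negligible through two months, about a fifth of B at six months, and most of B after long storage. Using L would thus suggest a postoperative rise even if nothing changed.

Stored plasma also develops a 96 kDa ApoF peak containing an amount N. Now assume N = d. An LDL origin is likely because the HDL-associated pool appears stable, but this equality is unproven. Substitution gives B ≈ L + N, so:

Estimated LDL share = (L + N) ÷ total ApoF loaded.

To obtain L and N, assay fractions from before LDL until past albumin, identifying LDL by cholesterol and 96 kDa by size standards. Total concentration times volume between each peak's valleys.

Subtract each preoperative share from its follow-up share. Because storage differs between visits, that difference depends on the assumption. Report it as an estimate, and seek storage-matched samples in the same anticoagulant before attributing it to surgery.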